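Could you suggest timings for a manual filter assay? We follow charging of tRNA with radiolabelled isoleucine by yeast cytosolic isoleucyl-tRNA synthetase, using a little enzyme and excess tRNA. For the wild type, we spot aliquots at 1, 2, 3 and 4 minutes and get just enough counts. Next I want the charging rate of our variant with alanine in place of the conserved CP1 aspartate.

Your counts accumulate through repeated enzyme turnovers, so slower synthesis means less signal per aliquot. This substitution can slow charging despite lying far from the synthetic site. Expect a third to a quarter of your usual early signal.

Sample at 2, 4, 8, 12 and 16 minutes alongside the wild type, match active enzyme concentrations, and fit the linear portions.

Transfer itself may also be slower, since its preservation in the *E. coli* mutant does not reliably generalise. Evidence there is sparse, and product release can limit turnover, so check with a single-turnover measurement before blaming that step.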